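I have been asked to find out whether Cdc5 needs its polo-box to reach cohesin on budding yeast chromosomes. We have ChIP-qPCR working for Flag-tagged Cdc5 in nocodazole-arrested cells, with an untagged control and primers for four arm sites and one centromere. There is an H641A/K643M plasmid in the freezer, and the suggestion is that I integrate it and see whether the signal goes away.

The allele will decide my answer. H641A/K643M removes the phosphate pincer and cripples peptide binding in vitro, but I should expect half to two-thirds of the cellular signal to survive. I would call docking partly dispensable when recruitment depends on it almost entirely.

I need to alter the peptide-binding cleft, so I'll build W517F/V518A/L530A under the native promoter and carry the freezer allele as a partial mutant. The cleft allele cannot support growth, which means keeping a repressible wild-type copy. I'll arrest in G1, repress for about 30 minutes, and release into nocodazole with repression maintained.

For each arm site, I'll compute (mutant − untagged)/(wild type − untagged) from ChIP/input. The centromere carries too little Cdc5 to help much.

Lost signal could reflect a damaged protein, so I need a blot showing matched levels and a test from cohesin's side. Changing Scc1 serines 183, 194, 195, 219 and 220 to alanine together should remove normal Cdc5, and I'll check that this Scc1 still binds chromosomes.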